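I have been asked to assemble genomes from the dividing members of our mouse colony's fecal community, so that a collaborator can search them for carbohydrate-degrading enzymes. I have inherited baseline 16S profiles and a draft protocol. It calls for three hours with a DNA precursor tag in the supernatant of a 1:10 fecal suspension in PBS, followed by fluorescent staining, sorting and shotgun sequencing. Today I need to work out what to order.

I need BHI before any library kits. That dilute supernatant would leave virtually nothing EdU-labeled, and I would be assembling whatever background fell into the gate. I will make the medium half supernatant and half reduced BHI with hemin, which should label roughly like undiluted broth. As the ratio has had little independent checking, I will pilot it against pure broth and a clicked no-EdU sample. I must also tell our collaborator that these genomes will represent organisms able to replicate in that mixture, whatever they were doing inside the mouse.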